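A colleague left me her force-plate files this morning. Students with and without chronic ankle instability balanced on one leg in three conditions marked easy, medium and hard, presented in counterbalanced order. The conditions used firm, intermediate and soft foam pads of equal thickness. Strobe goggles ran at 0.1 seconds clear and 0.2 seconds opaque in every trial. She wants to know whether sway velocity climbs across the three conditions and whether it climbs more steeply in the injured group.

I'll order the conditions by foam softness and test the trend, as she intended. Such labels would be doubtful if they came from lengthening the goggles' opaque interval, which increases occlusion while slowing the flicker. Her goggles stayed at about 67% and 3.3 Hz throughout, so only the surface changed, and softer foam does act as a graded challenge. I'll fit velocity in a repeated-measures model with an ordered softness contrast, group and their interaction, then report each group's trend as the effect of softer footing under that strobe setting.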